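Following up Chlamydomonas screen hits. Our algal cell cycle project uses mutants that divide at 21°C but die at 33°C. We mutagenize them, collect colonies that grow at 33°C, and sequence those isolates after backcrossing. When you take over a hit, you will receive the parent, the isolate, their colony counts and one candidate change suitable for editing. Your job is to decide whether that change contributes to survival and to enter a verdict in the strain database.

1. Make three kinds of strain. Edit the candidate into the parent to test its effect alone, revert it in the isolate to test necessity, and put it into wild type to measure its cost.

2. Do not reject it for failing at 33°C. The isolate may retain helpful variants despite backcrossing, and without them a true suppressor can leave cells too impaired to form colonies. If the edited parent already matches the isolate at 33°C, you can omit the cooler tests.

3. Locate the parent's survival limit by plating at 33, 32.5, 32°C and onward until colonies appear. This is the crucial step, because near that limit a modest improvement becomes countable. Half a degree may be enough, but there is no established offset, so measure it for each parent.

4. Test all strains at every step from that limit to 33°C. Choose the conditions before scoring edited lines and record them all, so that you cannot pick out a lucky result.

5. Always plate the parent and isolate alongside. Put a probe at plate level, and shift cultures at the same stage for the same time. Lamps can warm agar enough to obscure the effect.

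6. Divide colonies by cells plated for each culture. Compare strains within a temperature, since cooling helps the parent too.

7. Allow for any cost of the edit, which can hide rescue. Single-mutant viabilities of 0.10 and 0.60 multiply to an expected 0.06 without interaction.

8. Repeat with independent edits and, where possible, inspect division under the microscope. This guards against unrelated changes introduced during editing.

9. Enter the verdict. Rescue confined to cooler plates means partial suppression. Rescue lost on reversion means the isolate needs the change. An isolate that outperforms the edited parent suggests other contributors. Enter a rejection only when reversion has no effect and the edit fails even near the parent's limit.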